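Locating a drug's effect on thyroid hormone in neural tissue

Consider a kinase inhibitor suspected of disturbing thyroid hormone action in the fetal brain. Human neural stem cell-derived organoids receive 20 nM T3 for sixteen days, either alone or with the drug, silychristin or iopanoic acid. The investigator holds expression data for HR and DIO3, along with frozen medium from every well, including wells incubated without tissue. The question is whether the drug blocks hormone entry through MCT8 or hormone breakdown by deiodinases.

T3-responsive transcripts in brain organoids can rise above the T3-only level under chronic treatment with either silychristin, which blocks MCT8, or iopanoic acid, which blocks deiodinases. Other transporters may sustain signalling, but the rise is unexplained. Expression therefore cannot establish blockade or say which step is affected.

The medium is more informative. Using samples taken at one fixed time, 48 to 72 hours after a complete change, calculate:

Depletion = 1 − (T3 with tissue / T3 without tissue)

Uninhibited organoids typically remove most of the hormone, and an effective inhibitor cuts that loss by roughly half or more. The drug counts as active if it reduces depletion, provided the positive control does too and tissue size and survival are preserved.

Next, quantify 3,3′-T2 and its product 3′-T1, and calculate T2 / (T2 + T1). Restricted entry tends to preserve this share because intracellular conversion continues. Deiodinase inhibition makes T2 dominate.

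These signatures rest on one compound per mechanism at high doses. Treat the assignment as provisional, and check it against both references in each line.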